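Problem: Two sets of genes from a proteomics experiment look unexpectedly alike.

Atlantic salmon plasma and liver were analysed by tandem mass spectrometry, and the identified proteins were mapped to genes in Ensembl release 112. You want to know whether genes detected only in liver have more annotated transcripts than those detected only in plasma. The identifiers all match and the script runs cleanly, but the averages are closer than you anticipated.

Transcript counts in this annotation go no higher than ten, whichever instrument supplied the gene list. The cause is probably technical, although that is unconfirmed, and it could compress a real difference. Verify the endpoint in the full annotation file, then read ten as "at least ten". Give the proportion of such genes for liver and plasma separately, and recalculate both averages, plus any background, without them. The new averages apply only to genes with nine or fewer transcripts and do not recover whatever was omitted.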